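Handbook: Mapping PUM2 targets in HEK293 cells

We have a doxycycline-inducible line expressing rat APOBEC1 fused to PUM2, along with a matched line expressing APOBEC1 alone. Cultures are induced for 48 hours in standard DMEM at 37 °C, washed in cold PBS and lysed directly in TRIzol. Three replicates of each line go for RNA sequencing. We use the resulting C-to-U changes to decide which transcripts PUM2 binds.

Purified rat APOBEC1 fusions can look dead at 75 mM NaCl or at 25 °C, so reactions using them are run near 20 mM NaCl at 37 °C. Reports differ between labs, and anyone using purified protein should check with a salt series. Here, living cells make the fusion and edit their RNA before harvest. Those limits do not carry over, so follow the usual procedure.

1. Induce in ordinary DMEM. The fusion works inside cells, and diluting the medium would only cause osmotic stress.
2. Confirm expression by western blot, because unequal enzyme levels can distort the comparison between lines.
3. Wash in cold PBS and lyse as planned. The edits are already in the RNA, and washing cannot remove them.
4. Calculate T/(C+T) at each well-covered cytosine on the sense strand. Exclude genomic variants, which mimic editing.
5. Keep sites that recur in all three replicates and exceed the APOBEC1-only control, since the deaminase also edits without guidance.
6. Look for enrichment of the PUM2 motif nearby to confirm that the edits reflect binding.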